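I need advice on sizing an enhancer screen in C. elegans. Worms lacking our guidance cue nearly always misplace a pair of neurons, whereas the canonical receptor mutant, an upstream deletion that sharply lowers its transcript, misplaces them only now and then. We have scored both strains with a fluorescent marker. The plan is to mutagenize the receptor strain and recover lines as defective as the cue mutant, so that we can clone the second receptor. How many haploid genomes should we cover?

Screens are usually sized from the expected mutation rate per gene, but that presumes your second receptor exists. An upstream deletion may leave working protein, and your enhancers could simply weaken the same pathway further. Before mutagenizing, blot worms collected while the neurons migrate, with wild-type controls. Unless the receptor is clearly absent, cut out its coding region and check that no protein remains. Score this strain alongside the canonical mutant, cue null and wild type. A match to the cue null removes the reason for screening. If a gap persists, size a screen in the new background.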